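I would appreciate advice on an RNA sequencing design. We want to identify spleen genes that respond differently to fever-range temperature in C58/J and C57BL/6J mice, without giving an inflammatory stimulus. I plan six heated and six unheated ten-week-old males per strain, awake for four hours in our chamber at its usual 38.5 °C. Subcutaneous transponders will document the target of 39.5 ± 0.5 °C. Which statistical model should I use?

Equal air temperatures do not guarantee equal body temperatures across strains. C58/J males reach your target at 33.5 °C, about 5 °C below the C57BL/6J setting, and risk passing 40 °C in your proposed session even though they rest cooler. Their hyperactivity may supply the additional heat, but so might metabolism independent of movement, or they may lose heat less readily. Genes that appear strain-specific could then just be responding to hotter tissue.

1. Set a removal temperature with your veterinarian.
2. Pilot two or three C58/J males with C57BL/6J males at 33.5 °C, taking frequent readings. Go warmer only if the C58/J mice stabilise short of the target.
3. Verify that each strain's setting holds every mouse in range for four hours.
4. Heat the strains separately, with concurrent unheated controls, and balance groups across sequencing batches.
5. Fit expression against strain, heating and their interaction. The interaction tests your question.

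State both air and body temperatures, because the strains will experience different surroundings. Collect tissue for sequencing only after their body temperatures match.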